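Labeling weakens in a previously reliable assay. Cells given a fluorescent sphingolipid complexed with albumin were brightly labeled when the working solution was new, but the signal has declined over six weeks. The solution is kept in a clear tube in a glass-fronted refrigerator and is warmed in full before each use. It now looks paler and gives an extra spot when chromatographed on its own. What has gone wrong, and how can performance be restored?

The probe has most likely degraded in the working solution. The paler color indicates loss of intact dye, and an extra spot without any cells present shows that a new chemical species has formed. Discard the solution, since adding more would also add breakdown products that may label other compartments.

Light through the refrigerator door is the leading cause, with repeated warming accelerating oxidation and hydrolysis. Microbial growth is also possible in albumin kept for six weeks and can cleave the lipid, particularly if the solution is cloudy. The same changes address all of these:

1. Check the original stock by TLC beside the old solution, for example on silica in chloroform/methanol/water (65:25:4). A single spot at the expected position means the stock is usable. If it also has the extra spot, replace it.
2. Prepare fresh complex. Dry the lipid under nitrogen, dissolve it in a little ethanol, and inject it into vortexing buffer containing fatty-acid-free BSA. Keep your previous ratio, or use about 1:1 molar, with 100 µM of each as a convenient concentrate.
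3. Freeze single-use aliquots at −20 °C in amber or foil-wrapped tubes, avoiding frost-free freezers. Store the solvent stock at −20 °C or colder in glass with a PTFE-lined cap, ideally under inert gas.
4. Thaw only what is needed, dilute to the usual labeling concentration (typically 2 to 5 µM), and warm it just before use. Work in subdued light and discard leftovers.
5. Label cells using the original imaging settings and compare them with early images. Restored brightness confirms that the solution was responsible.

If fresh, chromatographically clean probe still labels weakly, check that the dried lipid dissolved fully and that the labeling medium contains no serum or excess albumin, which competes with cells for the probe. Then check the microscope with a fluorescent reference slide. Recording the absorbance and a TLC image of each new batch makes future deterioration easy to catch.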